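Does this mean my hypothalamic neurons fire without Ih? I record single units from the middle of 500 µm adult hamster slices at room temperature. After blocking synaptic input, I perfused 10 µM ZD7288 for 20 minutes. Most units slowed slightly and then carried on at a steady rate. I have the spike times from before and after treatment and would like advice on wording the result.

Ih block can develop very slowly in thick, cool tissue, taking 70–90 minutes at your dose in adult spinal slices. Your cells may simply be firing through partial block. Repeat with 90 minutes of ZD7288 and compare minutes 85–90 with control. That estimate is tentative and comes from another tissue, so ideally voltage-clamp Ih at your own depth, temperature and flow. Plot 1 − I(t)/I(baseline), and use the exposure at which it plateaus near one. A steady spike rate cannot tell you that the current is gone.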